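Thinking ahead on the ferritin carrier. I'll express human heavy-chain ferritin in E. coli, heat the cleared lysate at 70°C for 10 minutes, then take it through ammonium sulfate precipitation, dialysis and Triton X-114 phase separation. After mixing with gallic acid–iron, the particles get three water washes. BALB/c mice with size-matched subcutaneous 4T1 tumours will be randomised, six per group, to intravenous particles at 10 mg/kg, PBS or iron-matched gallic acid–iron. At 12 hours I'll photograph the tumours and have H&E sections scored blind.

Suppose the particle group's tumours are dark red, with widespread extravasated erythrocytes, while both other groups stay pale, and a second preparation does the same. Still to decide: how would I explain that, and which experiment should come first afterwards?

Let's start with what the sections show. Red cells outside vessels mean the tumours have bled, so the colour is more than deposited iron complex. 4T1 tumours can bleed spontaneously, but that wouldn't repeatedly single out one randomised, size-matched group.

Our protein comes from E. coli, and endotoxin can make tumours haemorrhage. Heating and dialysis won't reliably remove it, so we depend on Triton X-114. That method suits soluble proteins that stay in the water while accessible lipid A enters the detergent. Ferritin is a large cage, but it is hydrophilic, and its narrow pores make the interior an unlikely refuge for much endotoxin. Some may cling outside, so let's size that up. A 20 g mouse receives 200 µg of particles, and widespread tumour bleeding generally takes roughly micrograms of endotoxin. We'd need contamination approaching 1% by mass. Even starting at several percent, roughly 99% removal leaves around 0.1 µg per dose. The extraction would have to perform poorly in both preparations, which is possible but not our leading explanation.

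The method also assumes we can remove the detergent afterwards. Here we have particles that get three washes, and any remaining traces are diluted in blood. Detergent injury would also more naturally appear as haemolysis or injection-site damage than as intact red cells escaping within a distant tumour.

Our likeliest explanation is therefore that the ferritin-containing particles disrupt tumour vessels in a way that gallic acid–iron alone does not. We don't yet know whether that takes the assembled particle or just the protein. First, we'd compare particles with dose-matched ferritin alone from the same batch, alongside PBS, measuring tumour haemoglobin and examining normal organs. We'd confirm low endotoxin in those doses with a spike-recovery assay. If only the particles cause bleeding, we can move on to how they breach the endothelium.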